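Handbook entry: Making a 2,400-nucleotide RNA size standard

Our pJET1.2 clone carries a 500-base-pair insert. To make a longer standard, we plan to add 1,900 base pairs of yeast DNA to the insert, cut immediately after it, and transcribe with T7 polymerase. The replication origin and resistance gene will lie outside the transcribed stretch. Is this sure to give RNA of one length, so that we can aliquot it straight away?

This is the right design to try first, but the RNA still needs checking.

1. Confirm on the map that the cut comes before the origin's near edge, reading from the promoter. Borrowing length from the backbone would be easier, but a pJET1.2 derivative cut beyond the origin and transcribed at 37 °C gives a shorter RNA ending inside it, amounting to roughly half of the transcripts.
2. Digest completely and check the DNA on a gel. Uncut molecules still let the polymerase reach the origin.
3. Transcribe a small batch, treat it with DNase, and run it on a denaturing gel beside an RNA ladder. The design avoids the origin site, but the yeast DNA may contain stops of its own, even with no annotated terminator.
4. If shorter products appear, try different added DNA and check again, since each new sequence carries that risk. If redesign is impossible, gel-purify the full-length RNA.
5. If you see one band at 2,400 nucleotides, scale up under the same conditions and aliquot.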